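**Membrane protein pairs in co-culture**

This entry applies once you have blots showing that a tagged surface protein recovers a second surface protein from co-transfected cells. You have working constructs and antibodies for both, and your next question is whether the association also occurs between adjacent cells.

1. Prepare bait cells both with and without partner. Bait may need partner in its own membrane, so bait-only cells can give repeatable false negatives.
2. Co-culture each with neighbours carrying a differently tagged partner, so that its origin is unambiguous.
3. Precipitate bait and probe for the neighbours' tag, because only that tag reports association between cells.
4. Include bait-free, empty-neighbour and pooled-lysate controls to expose sticking, cross-reactivity and binding after lysis.
5. Compare both co-cultures before concluding, since too little is known to predict which pairs need partner on both sides.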